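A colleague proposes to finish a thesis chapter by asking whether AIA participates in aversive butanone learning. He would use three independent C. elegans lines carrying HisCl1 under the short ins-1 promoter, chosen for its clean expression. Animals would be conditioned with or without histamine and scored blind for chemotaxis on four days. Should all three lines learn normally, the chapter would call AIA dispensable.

Calling AIA dispensable would write off a neuron that contributes to this behavior. Short ins-1 lines do learn on histamine, and blind scoring or extra days will only measure that more precisely. By contrast, histamine all but abolishes learning in a gcy-28d line that includes AIA among several neurons, and AIA-directed knockdown of the channel reverses the loss.

The chapter should rest on that reversal. He should document the broad line's expression, then introduce sense and antisense HisCl1 under the long ins-1 promoter at equal concentrations. A matching knockdown of coexpressed GFP will show obvious spread, though it can overlook faint cells like ASI.

He should train animals with and without the knockdown in 1 mM butanone plus 10 mM histamine for 90 food-free minutes, rinse them, and test on plain chemotaxis plates. Controls must show that learning is normal when histamine is omitted and attraction is normal when odor is omitted.

I recommend revising the plan so that the deciding test is whether AIA knockdown lets the broad line learn on histamine.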